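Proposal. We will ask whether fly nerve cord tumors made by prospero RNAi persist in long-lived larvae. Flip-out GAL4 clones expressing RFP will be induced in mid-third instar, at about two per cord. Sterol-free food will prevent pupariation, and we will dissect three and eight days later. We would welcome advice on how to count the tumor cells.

Review. Merging of neighbouring clones is the usual worry, but at two per cord it should be rare. I am more concerned that the label requires continued expression from cells that may shut down, since the most affected cells then become the least visible. In fly discs, a stress reporter fades in dying cells, probably because death depletes it, so only survivors seem to respond.

Here, fading RFP would pass for regression. On this diet, late-induced prospero mutant MARCM neuroblasts become quiescent-like within about a week, and many lose GFP yet keep Miranda. Your construct may behave similarly.

Stain for Miranda, DNA and phospho-histone H3, and image whole cords. Count all cells in contiguous clusters of extra Miranda-positive cells, accepting nuclear staining, and confirm that uninduced animals lack clusters. Score RFP last. Label loss should show as a falling red fraction within clusters whose cell numbers hold steady.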